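Seeing smooth clock neuron terminals in a fixed fly brain, you might conclude that they were smooth in life. In fact, fixation removes many slender protrusions, probably by failing to stabilise them, while leaving the larger branches convincing.

Isolated nerve terminals can likewise look misleadingly large, because formaldehyde clumps them, probably through reactions that quenching cannot fully stop. Both errors arise in preparation, and both are exposed by looking at untreated material alongside.

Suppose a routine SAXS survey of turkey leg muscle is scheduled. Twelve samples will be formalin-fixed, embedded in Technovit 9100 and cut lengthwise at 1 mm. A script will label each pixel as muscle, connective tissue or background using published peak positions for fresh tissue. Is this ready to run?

The plan judges treated material by untreated standards, although treatment can erase features or resize them. Collagen peaks may go the way of the protrusions, while lattice spacing, like terminal size, may mislead. The script could then label both tissues as background.

In cattle muscle, on scant evidence, Technovit can eliminate collagen peaks yet retain both muscle peaks at around 1.4 times native q. The mechanism is unknown, and neither sturdiness nor ethanol tolerance predicts it. Check turkey before proceeding.

1. Scan fresh, pre-embedding and embedded pieces from one bird.
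2. Divide the fresh muscle positions by 0.7, then refine on the embedded data with wide bounds.
3. Label by collagen peaks only if summed meridional profiles show a 64–67 nm repeat. Otherwise, pilot formalin alone.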